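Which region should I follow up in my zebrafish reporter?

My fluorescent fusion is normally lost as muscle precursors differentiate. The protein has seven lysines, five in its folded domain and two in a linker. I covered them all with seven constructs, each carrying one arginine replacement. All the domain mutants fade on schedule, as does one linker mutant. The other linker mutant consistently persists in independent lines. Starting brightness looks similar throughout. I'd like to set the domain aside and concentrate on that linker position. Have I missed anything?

Go ahead with the linker. I would hesitate if your evidence against the domain came from changing its five lysines together. In such a construct, one replacement may stabilize the protein while the others undo the effect, leaving apparently normal turnover. Each of your constructs has just one replacement, so there are no companion mutations to hide anything. The ordinary reading holds: none of the domain lysines is individually necessary for timely loss, and the linker position matters.

To finish, quantify the starting brightness and record the proportion of cells that remain fluorescent at the same stage of differentiation, keeping each line separate. Check that the mutant occupies its usual compartment. If it binds chromatin, compare its recovery after photobleaching with wild type to rule out tighter binding.

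Be careful with the wording of your claim. Imaging supports a residue that controls degradation, but identifying it as the ubiquitin attachment site needs direct biochemical evidence from those cells. None of this requires more domain mutants.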